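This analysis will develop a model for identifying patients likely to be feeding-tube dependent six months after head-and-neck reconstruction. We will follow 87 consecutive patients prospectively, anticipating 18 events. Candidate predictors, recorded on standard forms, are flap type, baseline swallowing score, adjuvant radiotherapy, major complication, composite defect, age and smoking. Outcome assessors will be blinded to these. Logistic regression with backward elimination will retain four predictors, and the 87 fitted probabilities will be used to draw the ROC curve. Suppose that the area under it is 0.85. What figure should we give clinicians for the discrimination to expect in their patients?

Logistic regression chooses the coefficients that best fit the patients in hand, and backward elimination keeps whichever predictors look strongest in those same patients. Both steps capture chance patterns along with real ones. An ROC curve drawn from the fitted probabilities gives the model credit for both, although only the real patterns will recur in new patients.

Whether this matters depends on how much information supports the fitting. With hundreds of events, the optimism would be slight. We expect 18 events for seven candidates, or about 2.6 per candidate, and all seven count because the data decide which are dropped. At that size, an overstatement of roughly 0.05 to 0.10 in the area is plausible, which is enough to change how useful the model appears. Prospective collection and blinded assessment protect the quality of the data but do not remove this bias.

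We should therefore not give clinicians 0.85 as the discrimination to expect. It will be labelled as apparent performance. A rough expectation for similar new patients is 0.75 to 0.80, possibly lower, but the figure we quote must be calculated.

To obtain it, we will draw about 1,000 bootstrap samples and repeat the whole procedure in each, including elimination from all seven candidates. Each resulting model will be scored on its own bootstrap sample and on the original 87 patients, and the average difference will be subtracted from 0.85. Holding out a test set would be less useful, since it would contain only about five or six events.

Clinicians will be given the corrected area with its confidence interval, which is likely to extend roughly 0.1 either way. We will describe it as an internally validated estimate that needs confirmation in an independent cohort before it guides feeding-tube decisions.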